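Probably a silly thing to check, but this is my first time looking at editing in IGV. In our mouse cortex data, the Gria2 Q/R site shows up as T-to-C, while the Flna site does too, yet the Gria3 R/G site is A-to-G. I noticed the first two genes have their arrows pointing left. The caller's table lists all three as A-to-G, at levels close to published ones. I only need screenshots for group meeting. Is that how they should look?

Yes, that's exactly how they should look. IGV displays reads relative to the plus strand of the reference genome. Gria2 and Flna are on the minus strand, as the left-pointing arrows indicate, so A-to-G in their RNA appears as the complement, T-to-C. Gria3 is on the plus strand and shows A-to-G directly. Your caller reports all three in the direction of the transcript, so the table and browser agree.

For the screenshots, zoom to about 40 to 60 bases around each site and keep the coverage, sequence and gene tracks visible. Centre the site, then right-click the reads and sort by base to group the edited ones. Gria2 Q/R should be almost entirely C, since it is nearly fully edited in cortex. Clicking a coverage bar gives you the base counts to quote.

By default, coverage bars are only coloured when mismatches exceed about 20%, so if one looks grey, right-click the coverage track and lower the allele frequency threshold to 0.05. Labelling the Gria2 and Flna panels "minus-strand gene, A-to-I editing appears as T-to-C" will save you the same question at group meeting.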